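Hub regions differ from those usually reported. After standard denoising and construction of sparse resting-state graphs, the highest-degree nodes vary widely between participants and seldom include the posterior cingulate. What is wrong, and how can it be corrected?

Possibly nothing is wrong. My best bet is that your graphs use partial correlations, such as graphical lasso, while the classic hub maps use Pearson correlations. Pearson degree favours members of large, coherent systems, so the posterior cingulate scores highly partly because the default network is big. Partial correlation removes that shared variance and flattens the degree distribution, leaving noise to decide the top ranks. The quickest test is to build Pearson graphs from the same time series at 10% density and average degree across participants. If the posterior cingulate returns, the difference is your estimator, and you should choose whichever suits your question.

The next candidate, and the first if you already use Pearson, is too little data. Individual hub rankings are unreliable from five to ten minutes of scanning. Compare degree between halves of each person's data. If people disagree with themselves as much as with each other, pool runs towards 20 to 30 minutes or report group hubs only. Weighted strength, averaged over densities of 5 to 20%, is usually steadier than binary degree at one threshold.

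Then check for artefact by correlating each node's degree with parcel size and temporal signal-to-noise ratio, and with mean framewise displacement across people. Hubs at the brain's edge or near ventricles suggest motion or misregistration. Inspect the alignment, censor frames above about 0.2 mm, and compare results with and without global signal regression. Also check that you aren't ranking absolute weights, which counts anticorrelations as connections.

Finally, a coarse anatomical atlas can mix the posterior cingulate with functionally different neighbours. Try Schaefer 200 or 400 on unsmoothed data.

If the hubs are reproducible and unrelated to data quality, report them, and don't tune the pipeline until the expected region appears. If your interest is in regions that link systems, use participation coefficient, which need not favour the posterior cingulate either.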